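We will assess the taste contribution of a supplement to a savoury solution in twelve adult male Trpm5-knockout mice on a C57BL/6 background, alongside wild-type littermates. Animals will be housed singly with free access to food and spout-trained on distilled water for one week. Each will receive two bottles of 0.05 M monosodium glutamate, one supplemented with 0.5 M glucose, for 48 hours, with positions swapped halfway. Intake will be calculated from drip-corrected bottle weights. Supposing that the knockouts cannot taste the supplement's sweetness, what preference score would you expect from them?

Losing Trpm5 largely removes sweet and umami signalling, which suggests that the knockouts should split their intake evenly. But could the supplement's effects after swallowing guide their choice? That would require a substantial dose, time to learn and some way to tell the bottles apart, and this design supplies all three.

Glucose at 0.5 M is 9% sugar, so 5 ml provides about 1.8 kcal, roughly a seventh of a mouse's daily energy intake. Intestinal glucose sensing reinforces drinking within minutes to hours and does not need Trpm5. The mice can link that reward to position, odour or mouthfeel, and the swap leaves a whole day to relearn. Wild-type littermates receive the same reward, so both groups may approach the ceiling, concealing a real taste deficit. To isolate taste, use brief-access lick tests in sugar-naive animals.

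Even without tasting sweetness, the knockouts should clearly prefer the glucose bottle, taking roughly 70 to 90% of their fluid from it, probably more on the second day than the first.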